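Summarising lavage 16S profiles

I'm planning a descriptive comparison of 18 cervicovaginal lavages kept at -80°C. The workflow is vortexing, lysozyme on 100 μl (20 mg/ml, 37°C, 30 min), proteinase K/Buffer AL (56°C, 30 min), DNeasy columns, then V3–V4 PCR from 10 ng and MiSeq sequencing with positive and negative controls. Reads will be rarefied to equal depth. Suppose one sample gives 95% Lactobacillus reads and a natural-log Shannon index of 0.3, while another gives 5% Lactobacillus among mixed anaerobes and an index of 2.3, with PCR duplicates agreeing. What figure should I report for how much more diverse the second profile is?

Let's first ask whether incomplete lysis could create this gap, since agreeing PCR duplicates wouldn't reveal it. We have roughly 2 mg of lysozyme against micrograms of bacteria, so enzyme won't run short, though resistant walls may survive 30 minutes. Proteinase K and Buffer AL then provide a second attack. If we recovered lactobacilli only half as well as everything else, the true proportions would be about 97% and 10%. Each index would shift by roughly a tenth or so, against a gap of 2.0, leaving the contrast intact.

Now we choose the scale. Shannon is logarithmic, so we exponentiate to get the number of equally abundant taxa giving the same index. That yields exp(0.3) = 1.35 and exp(2.3) = 9.97, with a ratio of exp(2.0) = 7.4. Dividing the raw indices gives a similar 7.7 only by coincidence.

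We should report the second profile as about 7.4 times as diverse in effective number of taxa, roughly 10 versus 1.35, corresponding to a Shannon difference of 2.0 nats.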